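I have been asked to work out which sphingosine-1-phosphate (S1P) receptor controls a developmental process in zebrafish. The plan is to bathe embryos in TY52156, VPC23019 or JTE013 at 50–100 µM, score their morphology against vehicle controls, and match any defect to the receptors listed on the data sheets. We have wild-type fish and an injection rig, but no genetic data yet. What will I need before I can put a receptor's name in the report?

At these bath concentrations, S1P antagonists in zebrafish embryos can depart from their mammalian labels. Against overexpressed S1pr1, S1pr2, S1pr3a and S1pr5a, the supposed S1pr3 blocker TY52156 at 100 µM rescues only the S1pr1 phenotype. VPC23019, sold for S1pr1 and S1pr3, appears to rescue all four at 50 µM. JTE013 at 50 µM can miss S1pr2, though that evidence is thinner. So the data sheets could have me blaming or clearing the wrong receptor.

I can't simply relabel the tubes, either. Nobody knows why this happens, and the pattern might change with my dose or readout.

What I need most is genetics, so I should budget days to weeks for it. I'll treat control and verified knockout embryos with vehicle and three or four doses spanning 1–100 µM. If a drug copies the knockout and adds nothing to it, I'll keep the lowest effective dose. Additional defects would suggest other targets or incomplete editing. I will name a receptor only when the knockout agrees.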